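# Slow the recentering of a head-centered optomotor stimulus

In optomotor tests with freely moving mice, a virtual striped cylinder often follows the tracked head to keep spatial frequency constant. When the cylinder shifts too quickly, mice appear agitated. Sometimes this starts a loop: the mouse jerks, the cylinder follows, and the mouse reacts again. Recentering as fast as possible can therefore disturb the behavior you are scoring, although an effect on measured acuity isn't established.

The likely explanation is that a fast shift startles the mouse, perhaps as a looming object would. However, jumps from tracking errors could be the real trigger, in which case fast, accurate recentering might be harmless. A low-pass filter softens both kinds of shift. It is a workable fix that stops the loop and yields normal acuity values, but it isn't shown to be better than improved tracking.

1. Low-pass filter the head position that sets the cylinder's center. A moving average is one reasonable choice. Keep stripe rotation and the head angles used for scoring out of this filter.
2. Tune with live mice, because replayed video cannot react. Log head and center positions, and look for jerks that follow shifts and trigger further shifts.
3. Lengthen the window gradually until these loops stop. A window of 20 frames is workable, but its duration depends on your frame rate, so let the behavior set the final value. Keep it fixed across groups.
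4. Estimate the cost of the lag. The fractional error in spatial frequency is up to roughly the head's offset from the cylinder's center divided by the screen distance. For example, 10 mm at 250 mm gives about 4%.

This behavior is known from one four-monitor setup with continuous automated recentering, validated on young male C57BL/6J mice. Whether it extends to other trackers, arenas, strains or visually impaired mice isn't established.

To skip the filter or test another system, interleave repeated one-minute trials with unfiltered recentering, filtered recentering and a fixed center in a few mice. Count single startles and loops from video, since tracking errors can mimic jerks. If unfiltered trials are consistently as calm as fixed-center trials, skip the filter. If they are worse, keep it, lengthening it until filtered trials are that calm. If fixed-center trials also show agitation, first look for another disturbance. This shows whether filtering helps, but not why.

With head-fixed mice, a physical drum or a fixed cylinder center, head movement cannot shift the stimulus, so no slowing is needed. If your cylinder automatically follows a freely moving mouse, filter its recentering and use the shortest window that stops the loops.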